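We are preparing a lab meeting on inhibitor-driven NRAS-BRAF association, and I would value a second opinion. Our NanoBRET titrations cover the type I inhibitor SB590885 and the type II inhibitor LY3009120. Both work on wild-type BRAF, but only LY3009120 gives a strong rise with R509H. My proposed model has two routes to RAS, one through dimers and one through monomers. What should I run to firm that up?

Most people would begin with a blot to confirm equal expression. Equal protein does not mean equal bound drug, however. R509H tends to weaken type I binding severalfold while leaving type II binding intact, so your pattern could appear without two routes.

Put the affinity measurement first. Titrate both inhibitors against an ATP-site tracer on purified wild-type and R509H domains under nondepleting conditions. Obtain the tracer Kd separately for each domain, and apply Ki = IC50 / (1 + [tracer]/tracer Kd).

Next, follow BRAF dimerization in cells across your doses, because type II compounds can still dimerize R509H. Compare the fold changes in Ki, dimer EC50 and NRAS EC50, along with unscaled amplitudes. Take SB590885 higher if its Ki has risen, but do not use that ratio to correct the cellular data.

Reduced affinity would confound your SB590885 result, and persisting dimers would make your LY3009120 result inconclusive. Present two routes only if the contrast survives in a mutant that binds both drugs normally and dimerizes with neither.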